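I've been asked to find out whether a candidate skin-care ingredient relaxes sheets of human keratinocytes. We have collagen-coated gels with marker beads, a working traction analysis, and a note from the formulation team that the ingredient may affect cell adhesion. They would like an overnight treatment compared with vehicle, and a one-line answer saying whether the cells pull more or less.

I must test vehicle and ingredient at both about 80% coverage and full closure, side by side, with equal culture time and exposure. Untreated sheets can shed over half their traction on closing, so an unchanging treated sheet could seem relaxed at one coverage and tense at the other. I don't know whether our keratinocytes behave that way.

I'll compare ln(treated traction / vehicle traction) between coverages across independent repeats, then plot the absolute values. If only vehicle falls, my line will say that treated sheets lack the usual drop at closure.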